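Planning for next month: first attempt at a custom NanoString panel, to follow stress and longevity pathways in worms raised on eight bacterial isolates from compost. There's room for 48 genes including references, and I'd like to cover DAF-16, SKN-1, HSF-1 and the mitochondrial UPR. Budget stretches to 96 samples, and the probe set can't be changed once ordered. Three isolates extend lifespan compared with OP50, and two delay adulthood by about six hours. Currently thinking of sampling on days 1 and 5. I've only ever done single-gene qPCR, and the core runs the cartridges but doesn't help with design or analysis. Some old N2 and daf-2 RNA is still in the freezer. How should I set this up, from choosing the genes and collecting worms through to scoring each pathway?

I'd run nine diets, including OP50, at both ages in four independent batches. That uses 72 samples, leaving 12 for a pilot and 12 for repeats.

- Choose six references, such as cdc-42, pmp-3, Y45F10D.4, tba-1, ama-1 and eif-3.C, and about ten targets per pathway from published expression data.
- Start with sod-3, mtl-1 and dod-3 for DAF-16; gst-4, gst-10 and gcs-1 for SKN-1; hsp-16.2, hsp-70 and F44E5.4 for HSF-1; and hsp-6, hsp-60 and cyp-14A4 for the mitochondrial UPR. Have probes checked against paralogues.
- Give three DAF-16 slots to repressed targets, such as dod-24, dod-17 and ZK6.11. These can fall while sod-3 and mtl-1 stay flat, as in daf-10 sensory mutants, though diets may differ.
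- Before ordering, test key genes by qPCR using your old RNA, if intact, plus heat shock, arsenite and cco-1 RNAi samples. Reuse these with matched controls for the pilot. Ask about lead time now, as synthesis takes weeks.
- Time collections from each diet's L4 stage to absorb the delay. Wash adults daily over a 40 µm strainer and check progeny removal, avoiding FUdR because bacteria alter its effects.
- Wash about 500 worms quickly, freeze in TRIzol and submit around 100 ng RNA, randomising diets across cartridges.
- Check quality and normalise in nSolver, dropping unstable references and probes that never exceed background.

Score each pathway as its targets' mean log2 change against age-matched OP50, keeping induced and repressed genes separate. The repressed genes also respond to pathogens, so retest changes in a daf-16 null before crediting DAF-16. Fit diet, age, their interaction and batch, correct for multiple testing, and confirm hits with lifespans in pathway mutants.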